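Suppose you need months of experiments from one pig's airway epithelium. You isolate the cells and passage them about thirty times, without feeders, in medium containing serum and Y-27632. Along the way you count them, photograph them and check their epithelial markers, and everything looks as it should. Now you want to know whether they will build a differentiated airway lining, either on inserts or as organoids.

That depends largely on the oxygen they grew in. Air seems natural for airway cells, but after such long expansion in it, their insert cultures and organoids almost always fall apart, whichever oxygen level you differentiate them in. Nothing in your routine checks reveals this. So grow them at 2% oxygen from isolation onward, then move them to ambient oxygen for differentiation, leaving Y-27632 in the medium. The evidence is still narrow, so confirm it by watching inserts from your intended passage for at least three weeks.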